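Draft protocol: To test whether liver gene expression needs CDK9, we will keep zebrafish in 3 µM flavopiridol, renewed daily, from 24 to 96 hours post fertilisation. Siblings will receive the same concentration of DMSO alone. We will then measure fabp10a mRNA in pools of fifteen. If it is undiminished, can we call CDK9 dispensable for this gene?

Comments: Solvent effects are the usual objection, but the matched DMSO covers them.

My concern is a negative result taken after long exposure. Responses often wane under sustained pressure, probably through adaptation. In flies, weak electrical pulses can apparently blunt seizures from later, stronger ones, so susceptible animals pass as resistant. Your first days of dosing might likewise make a CDK9-dependent gene look independent, although that is only a suspicion for fabp10a.

Daily renewal does not ensure inhibition. By 96 hours, phosphorylation at CDK9's target, polymerase II Ser2, can be normal again, with Cdk9 protein raised and the initially lowered gata4 above control. Amend the protocol as follows.

1. Collect RNA and protein a few hours after dosing begins, daily, and at harvest. Because the liver develops late, also sample siblings first dosed a few hours before harvest.
2. Measure fabp10a and phospho-Ser2 against same-age controls, including unspliced fabp10a pre-mRNA, since existing mature mRNA may outlast a brief block.
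3. Judge dependence from the shortest exposure with clear inhibition and measurable control expression, even if the final blot stays low. In human cancer cells given other CDK inhibitors, a transcript can recover despite suppressed phosphorylation.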